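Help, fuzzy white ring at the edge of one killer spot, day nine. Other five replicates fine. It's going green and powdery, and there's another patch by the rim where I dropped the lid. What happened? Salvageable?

That's almost certainly mould, probably Penicillium or Aspergillus, from spores that got in when you dropped the lid. White fuzz turning green and powdery means it is now making spores of its own. The plate isn't worth saving, but the experiment should be fine with five clean replicates.

Keep the lid on, tape it shut, photograph it and bag it for autoclaving. Don't try to cut the mould out, as that scatters spores. Record it as contaminated and exclude the whole plate, since mould can change the pH and release inhibitors of its own. Any readings from well before it appeared are probably usable if they agree with the others.

Wipe down the shelf or box with your usual disinfectant, then check the other five through their lids and score them now if you can. If fuzz turns up at the same killer spot on other plates, suspect the inoculum and restreak from the freezer stock. Next time, keep a spare sterile lid to hand and wrap long incubations in Parafilm or breathable tape.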